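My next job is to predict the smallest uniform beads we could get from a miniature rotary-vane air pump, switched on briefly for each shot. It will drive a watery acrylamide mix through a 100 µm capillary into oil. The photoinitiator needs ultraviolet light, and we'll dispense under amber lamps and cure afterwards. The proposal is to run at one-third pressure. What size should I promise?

Gelling in the capillary is the obvious concern, but amber light won't start this cure.

I'm more interested in the motor having to accelerate before it can overcome a fixed resistance. Where a rising force only just clears such a hurdle, the onset tends to wander, and consistency may come only with long, generous deliveries.

The hurdle here is capillary pressure. In a diaphragm-pump injector with a similar tip, this probably explains why reduced pressure roughly doubles the minimum drop. I suspect the vane pump will do likewise, so a one-third setting could make us settle for needlessly large beads. Its spin-up may differ, though, and I can't promise a number yet.

On the diaphragm device, the smallest repeatable drops, about 25 nL, come from full pressure and pulses of at most 10 ms. I'll try that first, easing off if it jets, and shorten the pulse in 1–2 ms steps until delivery falters. Then I'll find the shortest stable pulse at one-third pressure and photograph replicates from both before curing. If my suspicion holds, full pressure should give the smaller drops, and I'll quote their measured size.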